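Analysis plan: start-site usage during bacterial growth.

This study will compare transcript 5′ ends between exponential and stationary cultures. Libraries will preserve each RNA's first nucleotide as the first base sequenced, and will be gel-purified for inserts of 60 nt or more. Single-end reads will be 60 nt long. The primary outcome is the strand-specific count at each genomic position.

Each library will first be searched for 3′ adapter, because gel purification does not ensure a minimum insert length. Direct end-to-end alignment could discard roughly half the reads, penalizing loci with short products. We will remove adapter from 3′ ends only and then align. Remaining reads will be shortened stepwise from the 3′ side and retained at their first exact match, with a floor near 14–16 nt, tuned on shuffled reads. Because length classes can have different origins, we will tabulate full-length reads, adapter-confirmed short inserts by length, and other rescued prefixes separately.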